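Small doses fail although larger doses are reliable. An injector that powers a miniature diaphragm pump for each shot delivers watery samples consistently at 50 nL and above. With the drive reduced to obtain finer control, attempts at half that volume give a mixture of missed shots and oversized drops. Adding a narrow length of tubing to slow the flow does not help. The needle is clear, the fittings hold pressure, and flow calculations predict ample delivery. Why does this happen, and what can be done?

Most likely, the reduced drive leaves the pressure hovering around the threshold needed to push liquid out against surface tension, so shots only become reliable when they are long enough to give a larger dose. For water in air, this threshold is up to about 3 kPa at a 100 µm opening, or 30 kPa at 10 µm. Below it, the meniscus holds. Once a drop starts growing, the opposing pressure falls and the stored compressed air drives out too much. Flow calculations omit both this threshold and the time the pump takes to build pressure, and narrow tubing helps with neither.

The other candidate is unreliable starting, since a weakly driven motor can stall depending on where the diaphragm stopped. Pressure left from a missed shot can then enlarge the next.

To distinguish them, fire dyed sample with the tip under water, which removes the meniscus. If every shot now appears, surface tension is responsible. If misses persist, check whether the motor turns each time.

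For either cause, remove the narrow tubing, restore full drive and shorten the pulse, which may bring 25 nL within reach. With a tip near 100 µm, start around 10 ms, shorten in 1 to 2 ms steps until shots become erratic, then back off. Much finer tips need their own pressure and timing tests. Keep the air volume small and add a small bleed to release pressure between shots. Recalibrate with about twenty drops in oil, as volume won't be proportional to time. If small shots still won't repeat well, run the pump continuously into a regulated reservoir and time shots with a three-way solenoid valve, starting at low pressure because this can deliver far more.

If the experiment allows, the simplest fix is to dilute the sample twofold and keep injecting 50 nL.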